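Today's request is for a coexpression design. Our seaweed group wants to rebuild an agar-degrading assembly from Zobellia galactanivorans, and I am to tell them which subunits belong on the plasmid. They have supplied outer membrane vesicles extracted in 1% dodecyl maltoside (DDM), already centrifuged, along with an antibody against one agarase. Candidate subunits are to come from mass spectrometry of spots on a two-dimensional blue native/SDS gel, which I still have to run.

Membrane lipid stays in the supernatant once detergent has dissolved it. That may be why vesicle extracts can streak on native gels, and it means another spin or a desalting column probably won't help me. I recognise subunits by their shared vertical line, so streaking could leave one off the plasmid. The step that matters most is therefore an ultrafiltration wash before the dye.

I'll keep everything cold and hold back some original extract. I need a regenerated cellulose unit rated at 100 kDa, since DDM micelles are around 70 kDa and would build up over a tighter membrane.

To start, I'll mix 300 µl of extract with 2.7 ml of native sample buffer containing 0.5% DDM. Short spins near 3,000 × g, with gentle mixing in between, will take it back to 300 µl. Half will go through the same cycle again in 0.1% DDM.

Next I'll repeat the protein assay. Coomassie G-250 goes in at the last moment, at about one part per four parts detergent. For 20 µl at a nominal 0.5% DDM, that means 0.5 µl of 5% stock.

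This approach rests on the appearance of gels from a single species, without lipid measurements, so I'll load equal protein from the original and both washed samples. I want the mildest treatment that produces compact, aligned spots, even if that is none. I'll probe the filtrates with the antibody and look for smaller assemblies that appear only after washing. I won't infer copy numbers from native mass, because soluble markers give only rough sizes for membrane complexes.

If the agarase is faint or still streaked, I'll scale up and layer 3 ml over 9 ml of equal 33%, 40%, 60% and 70% (w/v) glycerol steps containing detergent. After about 46 hours at 40,000 rpm and 8 °C in an SW40 Ti, I'll take 0.5 ml fractions and run those with most agarase. Then I can choose spots to identify.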